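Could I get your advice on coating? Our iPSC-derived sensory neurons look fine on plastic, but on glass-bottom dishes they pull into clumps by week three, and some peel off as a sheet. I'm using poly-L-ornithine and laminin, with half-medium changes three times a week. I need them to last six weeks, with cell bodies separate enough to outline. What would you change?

I'd replace the poly-L-ornithine with polyethyleneimine (PEI) and keep replenishing the laminin. Coatings hold less well on glass, and as they degrade, axon tension pulls the cells together.

1. Plasma clean the glass just before coating, or use 1 M HCl for an hour and rinse thoroughly.
2. Apply 0.07 to 0.1% branched PEI in borate buffer, pH 8.4, for an hour at 37°C. Rinse four times with sterile water, since free PEI is toxic, and air dry.
3. Add 10 to 20 µg/mL laminin overnight at 4°C, and don't let it dry.
4. Seed a single-cell suspension at around 20,000 to 30,000 cells/cm², as dense networks peel more readily.
5. Feed twice weekly, slowly down the wall, including 1 to 2 µg/mL laminin once a week.

If flat, dividing cells appear under the clumps, give 1 µM cytarabine for 24 to 48 hours in the first week, checking that your line tolerates it.

Since each trial takes weeks, run your current coating, PEI with laminin, and PEI with 1:100 Matrigel side by side at two densities. You should see differences by week three or four. Include some tissue-culture-treated polymer coverslip dishes too. They image nearly as well as glass and are your best fallback, given that your cells like plastic, but check that your immersion oil is compatible.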